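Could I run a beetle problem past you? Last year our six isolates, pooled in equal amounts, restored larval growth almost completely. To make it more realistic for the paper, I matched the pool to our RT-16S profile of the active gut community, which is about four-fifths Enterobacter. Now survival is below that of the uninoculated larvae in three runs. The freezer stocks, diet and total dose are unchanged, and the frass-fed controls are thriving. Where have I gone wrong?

The likely mistake is using the RT-16S profile as a cell count. It measures ribosomal RNA, and a fast-growing Enterobacter can carry many more ribosomes per cell than its neighbours, so four-fifths of the reads may come from a much smaller share of the cells. Your new pool gives nearly five times as much Enterobacter and, on average, a quarter as much of everything else, which can be enough to make a helpful community harmful.

Survival below the uninoculated larvae points to active harm, most likely Enterobacter acting as an opportunist, either through its higher dose or because the others no longer restrain it. A contaminated or altered working culture is a distant second.

Here is what I would do next:

1. Streak all six from the freezer, check purity, and use the same cultures for every treatment. Back-plate to confirm the doses.
2. Compare the equal pool with the 80% pool, alongside uninoculated and frass-fed controls. Recovery with the equal pool confirms that the ratio is responsible.
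3. If larvae allow, add Enterobacter alone at its old and new doses, plus the other five without it. Harm only at the high dose indicates simple overdose, while harm at both suggests that the others normally protect the host.
4. Plate guts and diet before deaths peak, because Enterobacter may be overgrowing on the food as well.
5. For a realistic pool, measure cell abundance in healthy larvae of the same stage by DNA-based 16S corrected for copy number, strain-specific qPCR, or plate counts, and test that recipe beside the equal pool. RNA doesn't inflate the dominant taxon in every host, so check it in your beetles. Any DNA saved from the profiled guts would give you a direct comparison.

If the equal pool now fails too, confirm the isolates' identities, test each singly, and return to your earliest stocks.

For the paper, the equal pool is perfectly defensible. Report what it becomes in the gut, and present the RT-16S data as potential activity. It is also worth running RT-16S on larvae given the equal pool, as they may already show the Enterobacter-heavy profile you were trying to reproduce.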